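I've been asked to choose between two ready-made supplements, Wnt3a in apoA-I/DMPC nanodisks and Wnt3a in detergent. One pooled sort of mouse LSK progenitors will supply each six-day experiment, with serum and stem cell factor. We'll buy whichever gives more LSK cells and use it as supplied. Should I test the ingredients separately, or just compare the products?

Differences between mice needn't worry me, since both arms share a pool. What catches my eye is that the packaging changes along with the protein, and packaging can earn credit for its contents. In fly larvae, the driver used to express a gene in muscle can itself alter synaptic responses, for unknown reasons. Likewise, empty disks can raise total and LSK counts without detectably stabilizing β-catenin, despite HDL's reputation for restraining progenitors.

That would mislead me if I were assigning the gain to Wnt3a. But we're buying a whole product, and cells gained through its carrier count too. I'll compare the two directly, multiply viable counts by LSK fractions, and choose the one that yields more across independent sorts.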